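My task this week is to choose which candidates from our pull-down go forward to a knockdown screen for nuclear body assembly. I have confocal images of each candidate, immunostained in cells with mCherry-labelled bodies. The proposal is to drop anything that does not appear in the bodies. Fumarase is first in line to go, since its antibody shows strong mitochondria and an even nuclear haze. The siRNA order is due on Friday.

Before dropping fumarase, I must try its antibody on bodies containing GFP-fumarase, built with the epitopes retained and the mitochondrial import signal removed. Staining can succeed everywhere except nuclear puncta, even when anti-mCherry gets in, so we could discard a real component.

Using our protocol and a far-red secondary, I will verify that diffuse fusion stains, then compare body-to-nucleoplasm ratios for GFP and antibody after subtracting background. Only enrichment in both makes our negative grounds for dropping it. Until then, fumarase stays on the order as unresolved.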